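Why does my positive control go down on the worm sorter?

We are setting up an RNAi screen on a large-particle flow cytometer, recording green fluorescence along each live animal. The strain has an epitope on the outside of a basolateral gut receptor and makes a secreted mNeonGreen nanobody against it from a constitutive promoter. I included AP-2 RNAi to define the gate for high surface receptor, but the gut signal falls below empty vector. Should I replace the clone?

The clone may be working. Constantly secreted nanobody follows receptor into endosomes, where enough fluorescence can survive to exceed the surface signal. Your sorter adds both pools, so stopping uptake can lower the reading even while surface receptor rises.

Before setting gates, put control worms under a confocal. Compare summed vesicular and membrane fluorescence, confirming vesicles with RAB-7, and see whether AP-2 RNAi removes puncta while sparing expression and secretion. This behavior is documented too narrowly to assume in gut. If vesicles dominate, look for uptake defects in the dim gate.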